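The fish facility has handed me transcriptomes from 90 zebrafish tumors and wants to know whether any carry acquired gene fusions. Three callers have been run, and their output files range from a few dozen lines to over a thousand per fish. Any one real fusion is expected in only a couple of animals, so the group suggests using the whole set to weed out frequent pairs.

If I pool these files, the longest will decide what looks frequent, and its false calls could bury a fusion that one fish really has. I'll keep every call labeled by program and first require two programs to agree within a tumor. Then I'll divide the fish showing such agreement by 90 and remove pairs above 10%. Where one program alone reports a pair widely, I'll discount its vote and inspect the other evidence. I have no validation in zebrafish, so I'll confirm some fusions by RT-PCR and check that they survive.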